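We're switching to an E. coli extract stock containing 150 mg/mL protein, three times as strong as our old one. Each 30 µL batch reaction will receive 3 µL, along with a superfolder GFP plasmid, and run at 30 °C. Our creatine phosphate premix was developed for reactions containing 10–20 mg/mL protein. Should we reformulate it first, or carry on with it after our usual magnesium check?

A much stronger extract paired with an old recipe does make me pause, because ingredient levels chosen for one amount of machinery may not suit another. In batch reactions well above 20 mg/mL, the best nucleoside triphosphate level moves upward, and the standard dose can give far less protein. Two to three times that dose recovers much of the loss.

That depends on the concentration in the assembled reaction, however. You are diluting the stock tenfold, to 15 mg/mL, which is the middle of the range your premix was made for. Raising the nucleotides there could inhibit synthesis.

Take your second option. Add the 3 µL of extract, make up the spare volume with water, do the magnesium check as you always would, and keep the nucleotides at their standard level.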